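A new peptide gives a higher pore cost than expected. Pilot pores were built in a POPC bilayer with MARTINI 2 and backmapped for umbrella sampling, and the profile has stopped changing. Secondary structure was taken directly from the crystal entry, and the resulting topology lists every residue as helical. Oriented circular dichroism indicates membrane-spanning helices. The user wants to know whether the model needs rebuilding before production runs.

Keep the crystal-derived topology and proceed to production. A crystal assignment causes trouble when it puts a turn into a peptide that spans the pore as a helix. The missing dihedral restraints permit long-lived U shapes, which survive backmapping and can inflate the cost by tens of kJ/mol. Your assignment is already helical throughout, so there is no hinge to remove. The peptide may simply stabilize pores less than you expected.

1. Measure nucleation with ξ, the smoothed share of slices occupied by water or phosphates in a cylinder crossing the bilayer. Make slices 0.2 nm thick for coarse-grained runs and 0.1 nm for atomistic runs, using enough for an unperturbed, peptide-free membrane to read about 0.2.
2. Let the peptides bind one leaflet. Draw ξ to 0.7 over 50 ns with a 30,000 kJ/mol force constant and stay there for 5 µs. Should the defect remain unlined, begin again with the target raised by 0.025.
3. Continue to 1 in increments near 0.1, pausing 500 ns at each.
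4. Take starting frames at intervals of 0.05 through 0.7 and 0.025 thereafter. Relax each for 500 ns, then backmap.
5. Sample each for about 50 ns, restrained at 5,000 kJ/mol through 0.7 and 10,000 thereafter. Exclude the opening 10 ns and merge the windows by weighted histogram analysis.
6. Complete three independent preparations and a membrane-only control.

Make the routine checks as well. Count spanning and U-shaped chains before and after backmapping, see that tilt angles level off, and confirm that the curve flattens as peptides begin lining the defect. This workflow has had mixed results across laboratories, so compare your simulated orientations with your spectra. If these checks pass, report the higher cost as the model's estimate, with the spread between replicas.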